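Dear colleague,

An analytical chemist would naturally assume that a peak with the right mass and retention time is the right compound. Yet microcystins lacking different methyl groups can match on both, inflating the result for one minor form. Only fragments that locate the missing methyl distinguish them. Any test of shared properties adds lookalikes together.

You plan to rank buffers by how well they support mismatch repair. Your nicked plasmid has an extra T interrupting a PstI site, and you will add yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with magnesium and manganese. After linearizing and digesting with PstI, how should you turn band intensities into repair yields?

Your bands, like that peak, have two contributors. PstI nicks the insertion-free strand of unrepaired DNA, so a nearby Mlh1-Pms1 nick opposite produces repair-sized fragments. A buffer that merely favours nicking could win.

You have no telltale fragment, but true repair needs synthesis. For each buffer, omit only the polymerase, keeping Msh2-Msh6 and all the nicking machinery, and subtract that tube's percent cleaved. Don't subtract a tube lacking Msh2-Msh6, whose absence can increase strand displacement by polymerase δ and exaggerate background. Test mispair dependence with Msh2-Msh6(F337A), which is defective in mispair binding but still restrains displacement.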